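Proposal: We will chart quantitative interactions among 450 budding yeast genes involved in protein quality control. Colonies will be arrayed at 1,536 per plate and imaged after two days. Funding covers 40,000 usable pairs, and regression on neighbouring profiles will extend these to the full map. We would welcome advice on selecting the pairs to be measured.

Review: The measurements have two jobs, since they supply values and also determine whose values get borrowed. The second job depends on how observations line up between records. An even random spread looks fair, but its overlap declines quadratically as sampling thins, which probably degrades the ranking of neighbours.

The budget covers about 40% of pairs. Scattered, these would give two genes roughly 70 mutual partners, whereas a fixed panel would give nearly 100. The applicants could thus pay the same price for weaker predictions and overlook connections between complexes.

Scattering is favoured at 60% coverage or more, but at 50% or less a random reference panel crossed against every gene can do better. The boundary is approximate and laboratories disagree about the benefit. I therefore ask for a preliminary comparison, in which a related dense map is masked repeatedly to 40% under both designs and imputed with the proposed regression.

Unless that favours scattering, the proposal should specify 98 randomly drawn genes, each crossed with all 449 others, for 39,249 distinct pairs. The remaining 751 should be random pairs between non-panel genes. Their scores should be withheld from every similarity and feature calculation, and their correlation with the predictions reported as the accuracy of the imputed block.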